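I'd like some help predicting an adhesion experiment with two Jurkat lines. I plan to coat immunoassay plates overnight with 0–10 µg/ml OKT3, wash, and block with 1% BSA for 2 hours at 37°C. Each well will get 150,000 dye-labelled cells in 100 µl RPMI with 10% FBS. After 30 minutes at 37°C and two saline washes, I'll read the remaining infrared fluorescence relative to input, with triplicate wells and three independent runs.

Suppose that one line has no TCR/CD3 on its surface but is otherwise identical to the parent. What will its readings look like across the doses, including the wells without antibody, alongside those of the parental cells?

OKT3 binds CD3ε, so on parental cells the coating can both tether the receptor and trigger spreading. A line without surface TCR/CD3 loses both routes. Jurkat cells also lack appreciable Fc receptors that could provide another attachment to the antibody.

Serum fibronectin and vitronectin could support integrin binding in either line. To change the prediction, however, they would have to retain a substantial fraction of unstimulated cells. The plastic is already blocked with BSA, exposure lasts only 30 minutes, and resting Jurkat cells adhere weakly, so this should add only a small background. It would also give the negative line no reason to rise with OKT3 dose.

Without antibody, both lines should therefore show similar low retention, roughly a few percent to 10% of input depending on washing. Parental retention should climb with dose and probably level off at several tens of percent within the upper part of the range. The TCR/CD3-negative line should stay flat at about its no-antibody value through 10 µg/ml. The gap will demonstrate dependence on surface TCR/CD3, although it will not distinguish antibody tethering from signalling-induced adhesion.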